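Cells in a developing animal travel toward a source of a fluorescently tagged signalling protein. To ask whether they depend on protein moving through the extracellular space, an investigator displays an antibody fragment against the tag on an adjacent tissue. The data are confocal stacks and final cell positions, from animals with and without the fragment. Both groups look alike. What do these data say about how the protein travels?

Let a cell receive supply S, and let the adjacent tissue intercept a fraction f. Migration fails when S(1 − f) falls below a threshold T. Normal migration therefore has three explanations: the ligand bypasses the trap through cell contacts, f is near zero, or the remainder still exceeds T. Positions alone cannot separate them.

A compatible tag does not fix f, because a nanobody can capture one ligand and miss another for unknown reasons. So first look for ligand on the intercepting tissue. If it is absent, express the ligand's own receptor there, choosing the isoform that binds it. Confirm that ligand now accumulates only with the transgene, and inspect that tissue, since an intact receptor might signal.

Next, test whether supply fell. Because S depends on distance, measure fluorescence only within correctly positioned cells, and compare matched stages with a Mann–Whitney test.

Finally, score positions. Since f stays below one, many cells may remain above T. For worm EGL-17, expect about half to arrive normally. Verified depletion with partial misplacement supports a need for dispersal.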